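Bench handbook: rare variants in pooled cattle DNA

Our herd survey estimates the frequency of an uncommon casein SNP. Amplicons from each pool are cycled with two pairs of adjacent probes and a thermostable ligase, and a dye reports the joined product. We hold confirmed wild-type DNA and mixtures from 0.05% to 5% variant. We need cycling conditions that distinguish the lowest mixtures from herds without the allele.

Keep the fluorescence read as brief as the cycler reliably permits. It appears to act as a second ligation step, even above the probes' melting temperatures (Tms), and ten needless seconds can raise your limits about threefold.

1. Program about 6 seconds of ligation at 54°C and the minimum dependable read. Shortening ligation alone leaves false products time to form during acquisition.
2. Pair a 65–67°C probe with a 69–70°C probe on each strand to discourage transient binding. Keep the product's Tm at least 10°C higher so that it survives the read.
3. Assemble reactions on ice, which limits template-independent joining.
4. Run the mixtures and about 25 wild-type samples, because background sets the floor. Fit the mixtures' threshold cycles as Ct = a + b × log10(frequency).
5. Calculate 10^((m − k × s − a)/b) from the wild-type mean Ct, m, and standard deviation, s. Use k = 3 for detection and 10 for quantification.
6. Compare read times and adopt whichever gives the lowest limits. The mechanism is inferred, and the gain may differ for this SNP.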